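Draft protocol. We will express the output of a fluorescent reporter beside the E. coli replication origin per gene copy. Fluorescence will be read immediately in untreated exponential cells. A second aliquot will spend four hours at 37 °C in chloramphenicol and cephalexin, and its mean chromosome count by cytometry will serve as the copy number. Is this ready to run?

Comments. One might fear that the antibiotic will suppress the reporter, but fluorescence is read without drugs.

The weak point is the aliquot that has to represent time zero after hours of incubation. Unless the relevant reaction really stops, you measure a later state. Concentrated haemoglobin illustrates this: during a night of cold dialysis it can lose its ability to bind a partner, probably through oxidants of its own making.

In your aliquot, continued initiation would create gene copies that contributed nothing to the fluorescence, making output per copy look too low.

Chloramphenicol can leave a longer window for initiation than rifampicin, probably because transcription assists firing. Copy number may come out about a quarter high despite tidy peaks. Results differ from lab to lab, so revise the protocol and include a check.

1. Treat the second aliquot with rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together.
2. Incubate for about four hours, confirming that the histogram has settled.
3. Run chloramphenicol (200 µg/ml) plus cephalexin on part of the same culture, and compare the means.
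4. Divide fluorescence by the rifampicin count. Use a chloramphenicol count only as an upper bound on copies.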